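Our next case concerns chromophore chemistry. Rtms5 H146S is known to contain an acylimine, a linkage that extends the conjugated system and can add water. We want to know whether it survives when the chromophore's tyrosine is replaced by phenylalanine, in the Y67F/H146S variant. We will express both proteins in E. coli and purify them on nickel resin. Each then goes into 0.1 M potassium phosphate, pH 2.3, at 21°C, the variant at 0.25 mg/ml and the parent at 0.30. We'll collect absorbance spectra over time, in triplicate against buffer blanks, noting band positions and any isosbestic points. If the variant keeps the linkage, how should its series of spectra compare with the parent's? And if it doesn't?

If the linkage survives, we expect both proteins to behave alike. As acid exposes the chromophore, water adds to the acylimine and shortens the conjugation, so one band decays while a bluer one grows through an isosbestic point. The protonated parent should move from roughly 440 to 385 nm. The variant, lacking the hydroxyl, should finish further toward the ultraviolet, roughly at 350 nm. Without the linkage, it should absorb near there from the outset and show no comparable conversion.

Could acid mimic this by another route? Protonating an exposed chromophore is effectively instantaneous, and phenylalanine has no phenolate to protonate anyway. Unfolding might take time, but would only modestly shift a chromophore that already lacked the extension. The remaining conjugated core is stable over such a run at pH 2.3 and 21°C.

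The straightforward reading therefore holds. We take a large, progressive blue shift with an isosbestic point, paralleling the parent's, as good evidence of a retained acylimine, and a stationary near-ultraviolet band as evidence of its absence.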